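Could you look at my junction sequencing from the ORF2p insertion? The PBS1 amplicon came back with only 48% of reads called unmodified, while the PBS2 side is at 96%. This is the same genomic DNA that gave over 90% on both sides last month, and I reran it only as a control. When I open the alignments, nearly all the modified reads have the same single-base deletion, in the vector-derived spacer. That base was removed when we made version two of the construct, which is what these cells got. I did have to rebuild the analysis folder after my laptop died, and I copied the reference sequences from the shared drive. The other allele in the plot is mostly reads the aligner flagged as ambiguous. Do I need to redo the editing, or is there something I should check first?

You don't need to redo the editing. The shared drive almost certainly gave you the version one reference, so correct version two reads are being scored as having a deletion. The same DNA passed last month, the missing base is the one you removed on purpose, and the PBS2 side, which doesn't show that change, is still fine.

1. Compare your PBS1 reference with the version two map, ideally the sequence-verified one. If the reference has the extra spacer base, you've found the problem.
2. Correct it and rerun the same FASTQ files. If you're using CRISPResso2, also check any expected-allele sequence and quantification window coordinates, since positions after that base shift by one.
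3. Run last month's FASTQ files through the rebuilt pipeline, if you can retrieve them from the sequencer or core. Getting over 90% from both datasets confirms that your settings are restored too.

The ambiguous reads are probably an analysis issue as well. That label usually means a read matches two references equally well, so check that you haven't loaded duplicates or both construct versions, and that the reads extend far enough to distinguish your references.

Do look at a few of the 48% called unmodified, because a pure version two sample should have almost no perfect matches to version one. They may stop short of that base, or be assigned to another reference, such as the unedited locus. A quick way around the aligner is to search the raw reads for a 20-base stretch spanning the site, once for each version and in both orientations. Version two should dominate. Only if many reads really contain the old base would I suspect version one carryover or an index mix-up, and then I'd repeat the PCR with fresh reagents and a no-template control.

Once it's fixed, put the construct version in the reference filenames, update the shared drive, and rerun anything else you've analyzed since the rebuild.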